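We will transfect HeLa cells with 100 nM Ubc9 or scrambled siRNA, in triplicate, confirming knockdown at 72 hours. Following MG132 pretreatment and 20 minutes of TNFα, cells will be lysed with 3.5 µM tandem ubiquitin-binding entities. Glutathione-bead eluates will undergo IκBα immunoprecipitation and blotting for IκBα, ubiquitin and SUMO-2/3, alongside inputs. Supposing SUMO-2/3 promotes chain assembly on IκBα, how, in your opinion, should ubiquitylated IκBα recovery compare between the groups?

I start from Ubc9 being the only SUMO-conjugating E2. SUMO conjugates turn over far faster than 72 hours, so a good knockdown should deplete them. TNFα drives IκBα ubiquitylation within minutes, and MG132 preserves the product, so recovery should largely reflect chain assembly set against deubiquitylation.

Could three days of silencing lower ubiquitylation everywhere? Ubiquitin uses its own E1 and E2 enzymes, and SUMO-targeted ligases handle a small share of its substrates. Mimicking, say, a halving on IκBα would require a broad loss that I find unlikely, and the input ubiquitin blots would reveal it.

Could capture saturate? Assuming 0.5 mL of lysate, 3.5 µM gives about 1.8 nmol of binder. A few milligrams of cell protein contain very roughly 1 nmol of ubiquitin, and considerably fewer chains. With enough glutathione resin, capture should keep up even after MG132.

I also wonder whether slower assembly could catch up by 20 minutes. That would require both groups to convert nearly all the available IκBα. Deubiquitylases keep trimming during proteasome inhibition, and much phosphorylated IκBα normally remains unconjugated, so slower assembly should still leave less product.

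I therefore expect less ubiquitylated IκBα from Ubc9-silenced cells than from scrambled controls. The high-molecular-weight IκBα and ubiquitin signals should be weaker, and the associated SUMO-2/3 signal should fall markedly, while total input ubiquitin conjugates stay similar. The loss should be partial, because knockdown is incomplete and SCF-βTrCP can ubiquitylate phosphorylated IκBα without SUMO.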